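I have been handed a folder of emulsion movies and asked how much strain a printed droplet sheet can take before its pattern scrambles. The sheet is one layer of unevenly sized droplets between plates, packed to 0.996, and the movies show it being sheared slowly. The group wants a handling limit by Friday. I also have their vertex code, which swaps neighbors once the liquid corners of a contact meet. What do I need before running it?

My limit depends on that swap rule. Real contacts can collapse with about one junction width still flat, even without adhesion, so waiting for the corners to meet could make my limit too generous. I'll track many contacts and use the junction center separation at the onset of rapid collapse as my cutoff. I expect roughly double the current setting, but the evidence is narrow, so I'll check other frame rates and shear rates. Before quoting a safe strain, I'll confirm that simulated and filmed droplets yield at the same elongation.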